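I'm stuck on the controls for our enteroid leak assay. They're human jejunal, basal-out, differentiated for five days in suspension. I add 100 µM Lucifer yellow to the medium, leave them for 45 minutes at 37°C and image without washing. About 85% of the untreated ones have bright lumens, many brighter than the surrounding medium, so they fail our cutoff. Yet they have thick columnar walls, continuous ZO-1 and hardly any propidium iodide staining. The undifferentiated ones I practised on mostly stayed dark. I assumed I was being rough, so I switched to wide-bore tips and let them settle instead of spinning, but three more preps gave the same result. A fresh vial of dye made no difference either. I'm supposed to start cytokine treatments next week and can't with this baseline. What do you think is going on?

I suspect your enteroids are intact and pumping Lucifer yellow into the lumen, probably through apical BCRP. Passive leak can't concentrate dye above the bath level, and transporters gained during differentiation would fit your healthy walls and dark undifferentiated cultures. This varies between labs, so check it first.

Split one prep into no dye, Lucifer yellow at 37°C, dye on ice, dye with the BCRP inhibitor Ko143 (2 µM), and 4 kDa FITC-dextran at 1 mg/ml. Reduced accumulation with cold or Ko143, alongside dextran exclusion, supports transport. Bright lumens without dye mean autofluorescence, which calls for a far-red tracer.

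If it's transport, score retention instead. Preload for 30 minutes, wash, and image for 90 minutes in calcium-containing medium. Intact lumens should hold their signal, then dim after 30 minutes in 5 mM EDTA. Reset your cutoff against untreated and EDTA controls.

If dextran stays out, run it alongside next week, since cytokines may alter pumping. If it enters too, try three days of differentiation.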